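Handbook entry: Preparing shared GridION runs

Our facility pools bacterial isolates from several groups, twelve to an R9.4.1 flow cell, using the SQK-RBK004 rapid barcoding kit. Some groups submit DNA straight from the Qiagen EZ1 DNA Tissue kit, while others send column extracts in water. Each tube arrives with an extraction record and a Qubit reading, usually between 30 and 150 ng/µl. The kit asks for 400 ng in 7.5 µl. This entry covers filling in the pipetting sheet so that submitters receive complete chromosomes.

1. Sort the tubes by elution liquid. EZ1 buffer reportedly inhibits the library reaction above 2 µl, possibly through its sodium azide, so normalising every submission to 400 ng could weaken those barcodes.
2. Enter 400 divided by the concentration as the volume, but never exceed 2 µl for EZ1 eluates or 7.5 µl for DNA in water. Make up to 7.5 µl with nuclease-free water, which adds no inhibitor.
3. Multiply extract volume by concentration, and accept about 125 ng or more, because that can close a chromosome. An EZ1 tube at 90 ng/µl supplies 180 ng and needs no cleanup.
4. For EZ1 tubes falling far short, use 1× AMPure beads, elute in about 20 µl of water, remeasure and recalculate. Removing the buffer lifts the 2 µl restriction.
5. Check for at least 50× coverage per barcode. When sound DNA gives few reads, investigate carryover first, since extra extract brings extra buffer.

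The 2 µl figure is poorly documented. Verify it by barcoding several eluate volumes beside a bead-cleaned control, especially when kits change.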